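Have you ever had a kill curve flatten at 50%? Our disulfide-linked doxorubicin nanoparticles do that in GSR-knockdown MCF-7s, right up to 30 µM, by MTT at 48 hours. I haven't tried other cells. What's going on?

A plateau like that is common with doxorubicin in MCF-7s, and my best bet is surviving, arrested cells, possibly compounded by slow drug release.

- Arrested cells still reduce MTT. MCF-7s lack caspase-3 and often enlarge and senesce after doxorubicin, so 50% signal needn't mean 50% killed. Extend to 96 hours and count nuclei with a dead-cell stain, including a day-zero plate.

- Release may be limiting. GSR maintains the reduced glutathione that cleaves your linker, so knockdown could cap the free drug however much you add. Measure GSH and GSSG, and try preloading with 2 to 5 mM glutathione ethyl ester, washing before dosing to avoid extracellular cleavage.

- Uptake may saturate, or particles may stay in endosomes. Image doxorubicin fluorescence, looking for cytoplasmic puncta with dark nuclei.

- Doxorubicin and particles can add absorbance at high doses. Subtract cell-free blanks at each concentration, or switch to CellTiter-Glo.

The quickest discriminator is free doxorubicin versus nanoparticles on knockdown and non-targeting control cells, at matched doxorubicin equivalents. If everything plateaus, suspect timing or the readout. If only the particles plateau, and only in the knockdown, suspect glutathione-dependent release. If they plateau in both lines while free drug kills, look at delivery, and check that 10 mM GSH releases the payload in a tube.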